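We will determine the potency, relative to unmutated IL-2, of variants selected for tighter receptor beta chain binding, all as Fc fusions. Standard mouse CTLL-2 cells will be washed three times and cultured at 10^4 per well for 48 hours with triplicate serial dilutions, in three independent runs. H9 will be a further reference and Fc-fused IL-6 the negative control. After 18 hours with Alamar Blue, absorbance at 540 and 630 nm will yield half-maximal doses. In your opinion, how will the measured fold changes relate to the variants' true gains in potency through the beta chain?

The half-maximal dose reports on beta chain affinity only if binding to that chain limits the response. CTLL-2 cells express abundant alpha chain, CD25, which captures IL-2 and presents it to the beta and gamma chains. Unmutated IL-2 binds beta alone with an affinity of roughly hundreds of nanomolar, but binds the complete receptor at roughly 10 pM. The alpha chain thus already provides most of the advantage that tighter beta binding would confer.

This effect is large enough to change the answer. Growth requires only partial receptor occupancy, and over 48 hours at picomolar doses it depends heavily on ligand uptake and consumption. A variant that is ten or a hundred times more potent on cells lacking CD25 can therefore look almost identical to the parent. Washing does not remove CD25, and the IL-6 fusion establishes only specificity. H9 will be informative, because its known advantage is mainly on CD25-negative cells and should largely disappear here.

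A second concern is that the receptor is murine. If the variants were selected on the human beta chain, their gains may not transfer fully. That could reorder individual variants, but it is probably secondary to the masking by CD25.

The measured fold changes will most likely cluster near one, within a few fold, and greatly understate the true gains through the beta chain. H9 should also lie close to unmutated IL-2, and even the ranking will be unreliable. Standard CTLL-2 can confirm that the fusions are active, but potency should be measured on cells bearing beta and gamma without alpha. Suitable options are STAT5 phosphorylation in CD25-negative human YT-1 or NK cells, or proliferation of CD25-knockout CTLL-2 if the mouse receptor is appropriate. The dilution series should extend well into the nanomolar range, with a clear leftward shift for H9 confirming that the assay can resolve the gain.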